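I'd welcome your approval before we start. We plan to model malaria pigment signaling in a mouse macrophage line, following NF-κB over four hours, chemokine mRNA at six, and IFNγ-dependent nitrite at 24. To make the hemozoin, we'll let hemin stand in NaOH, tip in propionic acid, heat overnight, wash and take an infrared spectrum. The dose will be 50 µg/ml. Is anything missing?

Yes. Nothing in the plan governs or measures the size of the particles that you'll be weighing. In any precipitation, mixing and speed help decide whether you get a few large crystals or a multitude of small ones, and cells can tell the difference, probably by the surface available.

Without stirring or slow addition, you are likely to get clustered nanocrystals with an ordinary spectrum. Compared with parasite-sized synthetic crystals, they induce more chemokine mRNA and a stronger, earlier, shorter burst of NF-κB. They also multiply IFNγ-induced nitric oxide by about three rather than two. All your readouts would carry the mark of the synthesis.

Stir 500 mg hemin gently in 100 ml degassed 0.1 M NaOH for 30 minutes. Continue while adding the acid dropwise over 20 minutes to pH 4, then stop and hold at 70°C for 18 hours. After washing, image each batch by scanning electron microscopy, and remake it unless the crystals are uniformly 0.8–1.0 µm. Finally, include natural pigment at an equal heme dose. It can be more inflammatory than acid-precipitated hemozoin, so you need those wells to learn which way your model errs.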